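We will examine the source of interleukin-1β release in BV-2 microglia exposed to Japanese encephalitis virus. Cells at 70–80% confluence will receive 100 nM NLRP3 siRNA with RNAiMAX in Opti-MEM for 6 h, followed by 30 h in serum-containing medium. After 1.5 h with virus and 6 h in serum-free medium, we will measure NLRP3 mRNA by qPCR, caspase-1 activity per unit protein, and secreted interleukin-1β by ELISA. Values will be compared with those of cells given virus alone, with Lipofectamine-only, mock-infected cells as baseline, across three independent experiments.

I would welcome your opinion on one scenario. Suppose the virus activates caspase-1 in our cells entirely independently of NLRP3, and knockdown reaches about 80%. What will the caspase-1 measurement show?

If activation is entirely independent of NLRP3, removing 80% of its transcript takes away nothing that caspase-1 needs. Any difference from virus alone must then arise from the transfection itself, which that comparator did not receive.

The main candidate is a response to the RNA. At 100 nM, a milliliter contains about 6 × 10^13 duplexes, or roughly 10^8 per cell, although only a small fraction reaches the cytosol. This is a generous dose, and microglia have RNA sensors. However, standard 21-nucleotide duplexes are poor activators of PKR, MDA5 and RIG-I, and TLR7 stimulation depends on sequence and chemistry. The 30 hours of recovery also allow roughly one or two doublings and let acute signaling subside, although interferon effects can linger. Procaspase-1 is constitutively expressed and depends much less on priming than pro-IL-1β does. Mimicking NLRP3 dependence would require losing about half or more of the induced activity, whereas a modest shift in either direction is more plausible.

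Lipid toxicity could also reduce cell numbers, but the recovery period and normalization to protein should absorb most of that effect.

Caspase-1 activity should therefore remain elevated above the mock baseline, at approximately the virus-alone level, despite the fall in NLRP3 mRNA. A non-targeting siRNA plus virus would help attribute any small difference, but its absence does not change this prediction. Unchanged activity would be consistent with NLRP3 independence without proving it, since residual protein could be sufficient.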